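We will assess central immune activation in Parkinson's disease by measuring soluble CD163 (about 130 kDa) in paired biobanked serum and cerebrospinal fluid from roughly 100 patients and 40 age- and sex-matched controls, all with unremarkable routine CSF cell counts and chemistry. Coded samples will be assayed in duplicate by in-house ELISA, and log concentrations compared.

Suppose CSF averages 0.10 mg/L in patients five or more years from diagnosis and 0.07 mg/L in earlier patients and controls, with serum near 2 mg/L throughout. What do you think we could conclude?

Our ELISA sees soluble CD163 wherever it was shed, and serum holds twenty to thirty times more than CSF. So let's first ask whether a leakier barrier or slower CSF turnover in later disease could produce the rise with no central immune change.

A 130 kDa protein should cross roughly as IgG does, with a CSF-to-serum ratio of about 0.002 to 0.004. From 2 mg/L in serum, we would get roughly 0.004 to 0.008 mg/L in CSF. We actually have 0.07 and 0.10 mg/L, or ratios of 0.035 and 0.05, so around nine-tenths appears to be made inside the central compartment. To supply the extra 0.03 mg/L from blood, passive transfer would need to rise roughly five- to ninefold. That would clearly raise CSF total protein, yet routine chemistry is unremarkable. A subtle 50% increase would add only about 0.003 mg/L, and the flat serum values exclude a greater supply from blood.

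Could age or storage separate the groups instead? Later patients may be somewhat older, but we need a rise of about 43%, which is a lot to attribute to a few years of age. Soluble CD163 is also fairly stable when frozen, and the unchanged serum gives no hint of a general storage problem. Neither is a likely explanation.

Provided the difference holds in the log-scale comparison, we can conclude that intrathecal soluble CD163 is higher in patients five or more years from diagnosis, supporting greater central myeloid activation without a matching rise in this marker in blood. The source could include perivascular and meningeal macrophages, recruited monocytes and microglia, which the assay cannot distinguish. Earlier patients show no rise in this particular marker, and the finding is an association with disease duration that leaves open whether the activation drives degeneration or follows it.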